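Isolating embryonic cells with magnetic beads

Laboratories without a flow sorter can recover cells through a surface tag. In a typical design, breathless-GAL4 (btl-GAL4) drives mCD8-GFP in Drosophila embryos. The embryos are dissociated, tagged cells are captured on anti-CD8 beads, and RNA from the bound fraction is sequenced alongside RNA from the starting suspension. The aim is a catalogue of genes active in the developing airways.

The customary choice is the driver used for microscopy, but beads cannot recognise a tube as a microscopist does. They bind any cell displaying enough tag. The btl enhancer is active in amnioserosa, lateral ectoderm and endoderm, besides trachea and midline, so trachealess enrichment may reach only about twofold. A midline control accounts for just one of the unwanted tissues.

The evidence for this breadth comes from a direct reporter, so btl-GAL4 should be regarded as suspect until examined. Survey intact embryos at high gain at every stage to be harvested, and list all tagged tissues. Then perform small captures at several wash stringencies. By qPCR, calculate the bound-to-input ratio for markers of trachea, each additional tagged tissue and one untagged tissue.

Persistence of the untagged marker suggests carryover, which washing may reduce. Unwanted markers that rise as much as the tracheal marker call for a different driver, itself validated in the same way. Failing that, describe the fraction as reporter-positive and locate each gene of interest by staining.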